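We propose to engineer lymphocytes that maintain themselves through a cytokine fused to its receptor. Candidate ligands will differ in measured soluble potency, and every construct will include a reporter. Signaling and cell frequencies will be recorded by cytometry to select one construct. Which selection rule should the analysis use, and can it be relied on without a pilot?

Weak and potent selective ligands will each be crossed with several linkers. Mixed transduced and untransduced cultures will undergo cytokine withdrawal alongside receptor-only, starved and fed controls. Constructs will be ordered by their day-five reporter-positive fraction divided by their day-one fraction. Signaling will be measured early and later in both populations, with Bcl-2 and dye dilution as confirmation.

Some of this needs no pilot. Soluble potency is an unsafe filter, because it can order fusions backwards. One positive signaling measurement does not establish support. Enrichment is relative, so neighbors must be examined to tell an ineffective fusion from one that feeds the whole well.

The winning ligand and linker cannot be assumed. The reversal is established for a single orthogonal IL-2 pair in cultured mouse regulatory T cells, and its cause is unknown. The sampling days work in that system, but elsewhere they need checking against the controls. Rankings in human cells, in animals and for other cytokines remain open.

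We will therefore run the full panel in our intended cells and select the best-enriching fusion that does not activate neighbors.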